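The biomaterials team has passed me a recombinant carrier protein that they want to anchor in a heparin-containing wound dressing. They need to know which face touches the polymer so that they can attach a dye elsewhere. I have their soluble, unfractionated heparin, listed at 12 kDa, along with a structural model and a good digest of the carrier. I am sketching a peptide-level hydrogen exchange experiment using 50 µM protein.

The mixing ratio will matter most, and the carrier should outnumber the chains. An occupancy calculation would tell me to add plenty of polymer. It would miss that each chain binds several proteins rather indiscriminately and may promote aggregation. Even at 1:1, I could see protection from end to end and lose the peptides I need.

First, I will make samples with five carriers per chain, two per chain, and no heparin. To get heparin in mg/mL, I multiply protein in µM by chain mass in kDa and divide by 1000 times the ratio. This gives 0.12 mg/mL at 5:1 and 0.30 mg/mL at 2:1.

Second, I will test binding by size exclusion in the actual labeling buffer, since salt weakens the attraction.

Third, I will schedule a label of at most 30 seconds. With little heparin present, longer exposures may hide the difference.

Fourth, I will try every ratio with deuterium, comparing coverage, isotope envelopes and uptake against free carrier. A digest in ordinary water says nothing about how far protection spreads.

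Fifth, I will adopt the smallest amount of heparin that protects a limited region reproducibly while retaining coverage. Widespread protection or disappearing peptides will send me downward, and an absence of change will send me gradually upward.

When interpreting, I will favor segments that respond at the lowest dose and intensify with more. Those appearing only at higher doses may be indirect. Two-humped envelopes need inspection before averaging, as they could represent aggregates, tight complexes or mixed free and bound carrier.

Finally, I will examine surface charge. A positive patch argues for contact, whereas protected neutral or disordered stretches might reflect folding or carriers touching each other. Key sites need mutagenesis, and unchanged regions are not guaranteed safe for the dye.

This approach rests on little evidence and has not held uniformly elsewhere, so my own pilot must justify the final ratio.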